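Spectral fitting is meant to tell an enzymologist how much flavin radical a reaction has made. It normally relies on spectra of the isolated proteins. When a partner reduces the radical's absorbance, perhaps by shielding it, the fit can only lower the concentration, even if the true yield has risen.

Lineage recordings are meant to reveal how fast cells multiply. Holding a roughly clustered tree fixed while re-estimating its branch lengths can badly inflate that rate, possibly because misplaced cells push divisions early. In both methods, something accepted as known is uncertain, and the quantity of interest bears the cost.

**Worked case.**

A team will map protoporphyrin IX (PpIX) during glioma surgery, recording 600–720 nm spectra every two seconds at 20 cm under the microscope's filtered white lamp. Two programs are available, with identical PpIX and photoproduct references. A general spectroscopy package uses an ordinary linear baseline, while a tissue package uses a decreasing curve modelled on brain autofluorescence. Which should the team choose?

The tissue package treats the background as known, much like the isolated spectra or the tree. But the camera also receives lamp light that has slipped through the filter and reflected from the brain. This increases with wavelength, so the total background can rise in one pixel and fall in the next. A curve that must descend will enlarge the uncertainties and probably shave the weak PpIX peak in the window's shorter half, causing faint fluorescence to be overlooked.

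The team should choose the general package and confirm that its slope can take either sign. The model is b₀ + b₁(λ − 660)/60 plus nonnegative fluorophore terms, with both baseline coefficients fitted afresh per pixel. Because blood changes the detection limit greatly, they should use no fixed concentration cutoff, and should show PpIX only where its amplitude exceeds that pixel's 99.99% confidence half-width.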